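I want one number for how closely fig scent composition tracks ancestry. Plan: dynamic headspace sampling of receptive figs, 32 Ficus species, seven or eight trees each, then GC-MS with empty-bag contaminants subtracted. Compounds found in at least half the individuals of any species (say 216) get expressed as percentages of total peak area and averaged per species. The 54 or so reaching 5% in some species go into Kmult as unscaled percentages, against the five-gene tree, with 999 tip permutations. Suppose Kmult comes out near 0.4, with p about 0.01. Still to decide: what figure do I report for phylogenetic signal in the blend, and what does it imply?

Let's follow the scent from the fig to the statistic. Volatiles enter the bag, reach the trap and become peaks, and some are recovered or detected better than others. Our percentages therefore differ from the true emitted proportions. With one method for all species, though, each compound is treated much alike throughout, so this defines the blend we measure without giving an obvious route to false resemblance among relatives.

Next we drop sporadic compounds, average by species and cut 216 compounds to 54. Losing three quarters of the list looks as though it could create or hide a signal, so we need to see what Kmult would have done with them. It works from squared differences summed across compounds, and our percentages are unscaled. A major compound with a standard deviation among species of 10 percentage points contributes 100 units of variance. One that never reaches 5% might have a standard deviation of 0.3 to 0.5, contributing roughly 0.1 to 0.25. All 162 discarded compounds would then supply about 15 to 40 units, against perhaps 1,000 or more for those retained. With only a few percent of the variation, they are unlikely to move K appreciably. They could matter if we scaled every compound to equal variance, but that would ask a different question.

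Finally, we put the species means on the tree. Sampling noise in those means tends to lower K, especially between very close relatives. Averaging seven or eight trees cuts that variance considerably, so some downward bias is plausible, but it would have to be large to turn a Brownian value of 1 into 0.4.

We report Kmult of about 0.4, with p about 0.01, for the unscaled relative abundances of 54 major compounds in 32 species. Relatives have more similar blends than chance predicts, but less similar than Brownian evolution on this tree would give. That is a real, modest signal in the blend's quantitative composition. It does not mean that ancestry explains 40% of scent, or identify what caused the departure from Brownian evolution.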